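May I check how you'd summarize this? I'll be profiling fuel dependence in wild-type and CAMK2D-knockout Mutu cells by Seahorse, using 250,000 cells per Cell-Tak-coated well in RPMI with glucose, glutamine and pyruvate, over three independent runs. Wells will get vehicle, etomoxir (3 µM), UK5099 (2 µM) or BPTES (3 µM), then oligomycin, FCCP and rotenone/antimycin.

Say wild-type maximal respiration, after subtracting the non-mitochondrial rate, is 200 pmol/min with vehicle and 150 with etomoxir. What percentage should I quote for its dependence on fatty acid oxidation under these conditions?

I'd quote 25% of maximal respiration. You've already subtracted the non-mitochondrial rate, so the calculation is (200 − 150)/200, with the vehicle wells as the denominator.

Could some of that drop be etomoxir hitting something other than CPT1? It can inhibit complex I and disturb CoA availability, but those are problems at much higher concentrations, typically around 100 to 200 µM. Your 3 µM is roughly thirty to seventy times lower, and is a suitable dose for blocking CPT1 selectively, so I'm comfortable attributing the drop to long-chain fatty acid oxidation. You haven't added fatty acids, which is fine, because the cells can draw on their own lipids. With glucose, glutamine and pyruvate available, you're measuring the capacity those other fuels can't replace.

I'd calculate the percentage within each run, then give the mean and spread across the three, doing the same for the knockout against its own vehicle. For these numbers, I'd write, "In wild-type cells, 25% of maximal mitochondrial respiration depended on fatty acid oxidation, measured with 3 µM etomoxir."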